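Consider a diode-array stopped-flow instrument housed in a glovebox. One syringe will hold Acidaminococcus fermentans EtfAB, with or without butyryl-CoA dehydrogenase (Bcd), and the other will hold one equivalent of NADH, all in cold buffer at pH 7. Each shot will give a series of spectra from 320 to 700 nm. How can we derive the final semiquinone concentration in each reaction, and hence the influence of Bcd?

Each diode reports a sum over absorbing species, A = l Σ εᵢcᵢ, where l is path length, ε is absorptivity and c is concentration. Opposing terms can cancel. With Bcd, A at 377 nm barely changes although about one semiquinone forms per EtfAB, more than without it. Solving for c with free-protein spectra assumes that mixing leaves each ε unchanged. Binding probably lowers the radical's ε, so that solution could undercount it.

The assumption predicts that D = A(mixture) − A(EtfAB) − A(Bcd) is zero at matched concentrations, provided nothing reacts. Measure D using EtfAB titrated with dithionite to its maximal 377 nm peak, then using oxidized EtfAB to test specificity.

A nonzero D or a flat trace calls for a signal independent of ε. The electron paramagnetic resonance double integral obeys I = kc. Find k from dithionite-titrated standards of 5, 10, 20, 40 and 80 μM, recording everything at 130 K under identical, nonsaturating conditions. Freeze replicate endpoints with and without Bcd, and report each yield as I/(k[EtfAB]).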